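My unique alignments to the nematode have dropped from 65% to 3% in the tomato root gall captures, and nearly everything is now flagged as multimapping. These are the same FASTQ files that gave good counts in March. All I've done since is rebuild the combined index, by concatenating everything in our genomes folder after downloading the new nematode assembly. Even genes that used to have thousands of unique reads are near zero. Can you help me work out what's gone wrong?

Your index almost certainly contains both the old and new nematode assemblies. Each read now matches two copies equally well, so it's flagged as multimapping. The surviving 3% probably fall where the assemblies differ.

1. List the folder and inspect the combined FASTA's headers with grep '^>'. Look for two sets of nematode contigs, which may have different names. Total length should equal tomato plus one nematode genome.
2. Check whether the wildcard also caught March's combined FASTA, or masked, transcript or CDS files from the download. If tomato reads are multimapping too, suspect the old combined file.
3. Rebuild in an empty directory, explicitly naming one tomato and one nematode FASTA. Use the annotation belonging to that assembly, since coordinates and contig names change.
4. Align a million reads from one sample with March's settings. If unique mapping returns to around 65%, rerun all samples against that index.

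If a clean rebuild still fails, the new assembly may itself contain near-identical haplotypes or homoeologs, which is plausible in polyploid root-knot nematodes. Compare assembly sizes and BUSCO duplication. In that case, return to the March assembly, or quantify with Salmon and sum counts across copies.

Keep combined references outside the genomes folder so they can't get swept into the next build.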